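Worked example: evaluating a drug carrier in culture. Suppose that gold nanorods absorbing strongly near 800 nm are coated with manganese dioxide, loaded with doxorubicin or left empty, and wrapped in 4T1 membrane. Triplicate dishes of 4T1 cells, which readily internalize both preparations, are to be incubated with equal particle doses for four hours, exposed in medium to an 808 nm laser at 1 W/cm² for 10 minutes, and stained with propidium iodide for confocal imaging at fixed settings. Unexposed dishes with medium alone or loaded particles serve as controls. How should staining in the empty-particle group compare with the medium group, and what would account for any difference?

I start with what the empty particles still contain. They lack doxorubicin, but their gold cores absorb near 808 nm and convert that light efficiently to heat. The cells internalize them, and ten minutes at 1 W/cm² delivers 600 J/cm². At ordinary particle doses, that can plausibly bring the illuminated region to roughly 50 °C, damaging membranes and admitting propidium iodide.

Could the laser kill the cells by itself? The medium control is unexposed, so it cannot tell me directly. However, water absorbs only about 2% of this light per centimetre, and cells and phenol red also absorb very little. In a few millimetres of medium, I would estimate warming of a degree or two, whereas rapid killing needs a rise of roughly ten degrees or more above 37 °C. An irradiated medium-only dish would document this, but I don't expect it to change the reading.

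I also wonder about the manganese dioxide. It consumes glutathione and releases manganese ions that can promote oxidative damage, so the empty carrier is chemically active. To explain strong staining, though, it would have to rupture many cells within about four hours, which is unlikely at usual carrier doses. The unexposed loaded particles have the same shell, so little death in those dishes would argue against it, provided I allow for doxorubicin's own fluorescence in the propidium iodide channel.

I therefore expect clearly more propidium iodide-positive nuclei in the irradiated empty-particle group, concentrated within the beam area, while the medium group stays nearly unstained. The main cause is photothermal killing by the gold nanorods, which needs no drug, with perhaps a smaller contribution from manganese-driven oxidative stress. The exact dead fraction will depend on the particle dose and the temperature reached.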